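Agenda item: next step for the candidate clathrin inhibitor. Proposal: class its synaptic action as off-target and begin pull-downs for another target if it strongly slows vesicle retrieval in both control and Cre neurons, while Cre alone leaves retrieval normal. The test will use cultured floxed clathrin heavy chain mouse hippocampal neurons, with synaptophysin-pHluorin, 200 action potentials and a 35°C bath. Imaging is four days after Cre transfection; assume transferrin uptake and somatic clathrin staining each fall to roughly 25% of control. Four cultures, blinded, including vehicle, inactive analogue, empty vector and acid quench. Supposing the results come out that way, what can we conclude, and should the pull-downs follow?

Transferrin uptake and somatic staining at roughly 25% of control describe neurons with less clathrin, but with a working pool still present. Cre stops new synthesis, and the existing heavy chain has to decay, which is slow in cells that no longer divide. Neither measurement reports on boutons, where clathrin is concentrated and repeatedly reused, so synapses could retain more than a quarter of their supply on day four.

Normal retrieval with Cre alone therefore has two readings. Retrieval at 35°C may proceed largely without clathrin, which is plausible at near-physiological temperature. Alternatively, the remaining clathrin may be enough to handle 200 action potentials. In the first case, a drug that slows retrieval is probably acting elsewhere. In the second, a perfectly specific inhibitor would block the remaining pool and strongly slow retrieval in both groups. The proposed result is thus predicted by both on-target and off-target action.

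The controls deal with other problems. Acid quench separates protein stranded on the surface from slow reacidification, empty vector covers transfection, and vehicle and blinding cover solvent effects and scoring bias. The inactive analogue argues against nonspecific chemistry, although it could have lost activity at either target. None of these shows that clathrin is absent from the terminals, and more cultures would only measure the same ambiguous result more precisely.

You could conclude that the compound slows retrieval and that this effect survives partial clathrin depletion, but you could not yet class it as off-target. Hold the pull-downs and repeat the comparison after longer depletion, verifying that clathrin in the imaged boutons is near background and that the neurons still release vesicles normally. If retrieval persists and the drug slows it just as much, another target becomes the best explanation and the pull-downs should follow. If depletion itself slows retrieval and the drug adds little, stay with clathrin. If the neurons deteriorate before synaptic clathrin disappears, this experiment cannot settle the target, and the compound should remain unclassified.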